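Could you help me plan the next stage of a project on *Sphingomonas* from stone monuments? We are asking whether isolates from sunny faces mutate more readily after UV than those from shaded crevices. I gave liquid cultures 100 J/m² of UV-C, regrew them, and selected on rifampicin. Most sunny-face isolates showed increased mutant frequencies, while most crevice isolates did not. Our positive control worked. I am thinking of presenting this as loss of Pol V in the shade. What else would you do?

UV can yield countable mutants only among the cells it leaves alive. If your crevice isolates are more easily killed, your pattern could appear even if they are just as mutable as the others. Regrowth would conceal the deaths, and a tolerant control would respond regardless. Sensitivity itself does not imply loss of Pol V, since it occurs in strains with several copies of the operon.

Your priority is therefore to retest at much smaller exposures, where an apparently flat isolate may rise severalfold or far more.

1. Prepare independent mid-exponential cultures from both habitats, including the most sensitive isolates. Give portions of each 0, 2, 5, 10, 20 and 100 J/m², using one medium, one density and one liquid depth.
2. Treat known Pol V-bearing and Pol V-lacking controls identically. The second shows how much induction is possible without it.
3. Take viable counts directly after exposure, from the irradiated liquid, and express them as fractions of the unexposed count.
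4. After overnight growth in darkness, determine mutant frequency as resistant cells divided by viable cells.
5. Calculate fold induction for each isolate and dose as the exposed median frequency over the unexposed median. Use a test based on ranks, correcting for the number of comparisons.
6. Add smaller doses wherever 2 J/m² gives the peak response or heavy killing. If nothing dies anywhere, check lamp output and shielding before trying larger doses for tolerant isolates.

Compare the habitats with induction and survival both plotted against dose. Your existing positives stand, though they may be underestimates. Your negatives remain inconclusive until you have included low doses with good survival. To assign a response to Pol V, you would ideally delete the genes and then restore them.

I should add that this advice draws on a handful of pseudomonads. No best dose or safe survival cutoff is established, so pilot the range with an isolate from each habitat.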